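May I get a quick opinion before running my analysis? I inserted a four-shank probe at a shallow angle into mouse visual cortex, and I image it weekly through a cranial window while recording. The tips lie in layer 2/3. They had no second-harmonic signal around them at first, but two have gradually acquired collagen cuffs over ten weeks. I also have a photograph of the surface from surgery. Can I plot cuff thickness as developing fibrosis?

Yes, go ahead. Tip collagen can mislead on extracted devices, where native pia may have been dragged over the electrodes during removal. That is when you would match vessels to the surgical photograph and check spikes for evidence of penetration. Your probe is still implanted, and you watched the cuffs develop at initially bare tips, so extraction cannot explain them.

Register the weekly stacks, keep imaging settings and thresholds consistent, and measure thickness outward from the same point on each shank. Plot those values against time for all four tips.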